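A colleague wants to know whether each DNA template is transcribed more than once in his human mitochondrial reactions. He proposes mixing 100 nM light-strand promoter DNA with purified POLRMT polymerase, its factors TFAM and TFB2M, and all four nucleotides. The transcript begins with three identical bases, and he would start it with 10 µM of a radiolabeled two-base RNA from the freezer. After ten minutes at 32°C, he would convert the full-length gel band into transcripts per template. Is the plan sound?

He should replace the two-base primer with the RNA trimer matching positions +1 to +3, carrying a 5′ phosphorus-32 label. With these human proteins at this promoter, given a single nucleotide, that trimer primes efficiently and specifically despite its identical bases. The dinucleotide gains extra copies when given the repeated nucleotide. Given only the +4 nucleotide, it becomes the +2 to +4 trimer, a dead end. Whether this costs any full-length RNA with all four nucleotides present is unsettled, but his estimate is best built on a primer known to start cleanly.

The rest can stay, provided that ten minutes falls within the linear phase and he titrates TFAM, since excess inhibits. His denaturing gel must retain the unextended primer. Full-length RNA concentration is then 10 µM multiplied by full-length counts and divided by total lane counts. Dividing that concentration by 0.1 µM gives transcripts per template.

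Only primed RNA is counted, so a value above one demonstrates reuse, while a lower value does not exclude it. I would approve the plan with the +1 to +3 trimer substituted.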